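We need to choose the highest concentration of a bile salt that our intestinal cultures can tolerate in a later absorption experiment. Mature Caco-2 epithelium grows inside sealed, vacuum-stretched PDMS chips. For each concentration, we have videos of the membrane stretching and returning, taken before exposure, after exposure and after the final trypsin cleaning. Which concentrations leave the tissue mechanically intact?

Start with what moves the membrane. Treat device and tissue as parallel springs k and dampers η under load F:

F = (k_device + k_tissue)ε + (η_device + η_tissue)dε/dt.

At the plateau, dε/dt vanishes. PDMS dominates the stiffness, so even destructive doses may leave the strain ε unchanged. After release, F vanishes, and strain decays with retardation time

τ ≈ (η_device + η_tissue)/(k_device + k_tissue).

Mature tissue can enlarge the numerator while barely changing the denominator, lengthening recoil by roughly half.

Therefore, confirm that steady strain is linear in pressure, then track landmarks after each abrupt release. Skip any instantaneous jump and fit ε(t) = ε_rest + A·exp(−t/τ). Subtract the same chip's stripped value, provided the cells were gone and the pneumatics unchanged. Damage shrinks this excess toward zero. Choose the highest concentration that preserves it as well as untreated controls do, allowing for scatter between releases and chips.

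The damping mechanism is inferred and results differ among laboratories, so confirm your chosen dose with junction staining in spare chips.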